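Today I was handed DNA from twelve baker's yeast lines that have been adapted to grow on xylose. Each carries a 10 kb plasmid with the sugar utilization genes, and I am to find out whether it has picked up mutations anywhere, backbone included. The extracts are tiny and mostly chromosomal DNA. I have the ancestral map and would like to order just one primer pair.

I should use PrimeSTAR GXL with inward-facing primers in plasmid-specific sequence, their 5′ ends about 130 bp apart. Back-to-back primers would conceal any mutation beneath them. My instinct says the little amplicon will take over, but this enzyme also makes the full circle plus overlap, nearly as well as with outward primers. I will cut out the 10.1 kb band, sequence it and call each primer site from reads running beyond that primer's 5′ end, which represent its internal copy. Recovering mutations there rests on geometry rather than direct testing, so I will confirm any with flanking primers.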